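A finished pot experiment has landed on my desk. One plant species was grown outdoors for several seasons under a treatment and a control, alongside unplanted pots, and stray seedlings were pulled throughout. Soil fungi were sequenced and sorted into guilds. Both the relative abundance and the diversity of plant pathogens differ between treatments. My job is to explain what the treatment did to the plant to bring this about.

The natural first move is to reach for induced defences or a changed supply of tissue. Both assume that these fungi attack our species, whereas the guild only says they attack some plant. One parasite of an overlooked moss could carry the whole effect. Pulling seedlings doesn't remove moss, and a fungus missing from unplanted pots may simply need a host that likes shade.

So I'll search the photographs and notes for mosses, liverworts and weeds. Then I'll divide each variant's treatment difference in mean relative abundance by the guild's difference, and verify the identity and recorded hosts of the largest contributors.

The deciding step is rerunning both models without the dominant taxon and without specialists on other hosts, keeping all the effect sizes for the report. Diversity matters here because knocking back one abundant fungus raises evenness.

If the effect vanishes, I'll call it that taxon's response. Should its host be another plant, I have no clear evidence of altered pressure on ours. Should it attack our species, it counts, however dominant it is.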